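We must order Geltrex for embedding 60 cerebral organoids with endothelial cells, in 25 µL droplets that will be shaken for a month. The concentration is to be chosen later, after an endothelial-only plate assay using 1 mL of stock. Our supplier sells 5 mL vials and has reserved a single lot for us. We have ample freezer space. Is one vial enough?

Variation between lots is the familiar worry, but everything here comes from one lot. More interesting is that the order seems to rest on a test lacking the partner and the stresses of real use. Such tests underestimate requirements. This one favours 40% gel, although shaken droplets need about twice that, so an order calculated from it could fall short.

For that to matter, the error must change the number of vials. Even undiluted, 60 droplets take only 1.5 mL, which makes 2.5 mL with the assay. No choice of concentration can exhaust the vial.

Order one, with no extra reserve. It comfortably covers the usual starting recipe of 80%, or 20 µL of Geltrex per organoid and 1.2 mL in all. That recipe stands despite poor networks in gel alone, because the droplet delivers its cells to the organoid as it degrades, and because 60% droplets already break easily.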